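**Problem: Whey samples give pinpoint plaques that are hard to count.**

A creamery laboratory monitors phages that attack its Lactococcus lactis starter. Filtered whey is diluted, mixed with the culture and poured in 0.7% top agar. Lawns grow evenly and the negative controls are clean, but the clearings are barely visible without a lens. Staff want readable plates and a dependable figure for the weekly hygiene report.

**Likely cause:** The top layer may be too stiff. Customary strengths of 0.5–0.75% can shrink plaques and leave the reported phage load several times too low.

**Fix:** Make the top layer with 3 g of ordinary bacteriological agar per liter of broth (0.3%), and pour it onto 1.5% base agar. Leave it level for 30 minutes at about 20 °C. Incubate lid-up if it might slide.

**What to avoid:** Do not substitute agarose for its purity. At an equally low concentration, it can cut plaque width by half or more and reduce counts too.

**Verification:** This advice rests on a single coliphage, so confirm it with your starter.

1. Plate the same whey dilutions in duplicate in 0.2%, 0.3% and 0.5% agar, in three independent runs. Match culture density, layer volume and incubation.
2. Calculate PFU/mL as plaques ÷ (mL plated × dilution).
3. Find where softer agar stops raising the log titer, and adopt 0.3% if it lies on that plateau.

Mark the change in your records, because higher readings afterward need not mean worse hygiene.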